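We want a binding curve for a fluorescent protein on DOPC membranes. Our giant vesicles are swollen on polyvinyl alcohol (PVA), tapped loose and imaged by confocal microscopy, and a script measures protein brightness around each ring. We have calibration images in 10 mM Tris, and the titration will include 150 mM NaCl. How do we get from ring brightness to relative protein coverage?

Start from what produces the signal. After background subtraction, brightness is proportional to protein coverage times the membrane area sampled. Where vesicles touch, a pixel includes two membranes, and protein may have restricted access. The calculation therefore requires isolated vesicles.

Next consider where those come from. In 10 mM Tris, lipid swells on PVA into separate, closed spheres that tapping frees. At 150 mM NaCl, it forms crowded hemispheres attached to the film, and tapping releases densely packed clusters. Your titration would be full of touching rings.

It follows that vesicles must grow apart, which calls for little lipid, and leave the film gently, which calls for mild flow. Sonication fails the second requirement, giving smaller vesicles with tubules and debris.

To derive the dose, note that 1 mg/ml equals 1 µg/µl. A volume V at concentration c over area A deposits Vc/A. For a starting load of 1.3 µg/cm², this gives:

V (µl) = 1.3 × A (cm²) / c (mg/ml).

An 18 mm circle thus needs about 3.3 µl at 1 mg/ml.

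1. Spin coat plasma-cleaned glass with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. Spread the calculated dose of labeled lipid evenly, and apply vacuum for at least two hours.
3. Swell in 1 ml of saline buffer for about an hour at room temperature.
4. Without tapping, gently pipette 200 µl up and down just above the film.
5. Move the suspension with a cut tip to a chamber pretreated for five minutes with 3 mg/ml beta-casein.

The dose rests on qualitative imaging, so confirm that you have clean, single vesicles of roughly 10–100 µm, and lower it if clusters remain. Then plot background-corrected brightness of isolated rings against protein concentration, keeping the imaging settings fixed.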